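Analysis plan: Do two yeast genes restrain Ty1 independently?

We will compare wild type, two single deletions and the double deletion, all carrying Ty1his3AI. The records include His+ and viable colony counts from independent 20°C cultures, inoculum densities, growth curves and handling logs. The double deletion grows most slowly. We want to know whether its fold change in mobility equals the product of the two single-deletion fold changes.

His+ frequency depends on a culture's growth history as well as on transposition. It declines with doublings during regrowth, and early stationary harvests can yield apparent rates around one sixth of mid-exponential values. If only the double deletion was still growing at harvest, pooling all records could produce false synergy.

We will first calculate each culture's doublings as log2(final/initial viable density) and locate its harvest on the growth curve. Eligible cultures must be mid-exponential, matched at about eleven doublings, and plated without outgrowth. Genotypes lacking eligible cultures will be rerun from 5,000 cells/mL to a verified exponential density near 10⁷ cells/mL. We will apply no fixed correction to late harvests, because the bias is not established for these strains.

From the apparent fluctuation rates, we will calculate I = (double × wild type) / (single A × single B), bootstrapping cultures for an interval. Independence predicts I = 1. Before claiming an interaction, we will repeat at a second harvest density and check whether the genotypes lose His+ cells equally per doubling of regrowth.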